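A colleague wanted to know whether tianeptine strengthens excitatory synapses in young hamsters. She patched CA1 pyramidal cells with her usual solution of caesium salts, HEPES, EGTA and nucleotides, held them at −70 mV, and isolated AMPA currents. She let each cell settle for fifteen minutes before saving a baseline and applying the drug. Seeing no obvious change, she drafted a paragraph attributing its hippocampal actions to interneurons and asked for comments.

The conclusion is premature because her pipette lacked spermine. Whole-cell dialysis removes the polyamines that restrain calcium-permeable AMPA receptors, even at −70 mV. Her currents could have more than doubled during the unrecorded wait. Tianeptine and δ-opioid agonists apparently relieve that same restraint, independently of GABA-A disinhibition, so washout can leave them nothing to do.

She should repeat the experiment with 100 µM spermine in the internal, interleaving cells without it and blocking GABA-A and NMDA receptors throughout. Recording from break-in, she should divide the mean amplitude at 10–15 minutes by that of the first 30 seconds. A ratio near one indicates stability, while a large rise suggests washout. She can then apply 50 µM tianeptine to an unpotentiated pathway and measure 10–20 minutes later.

That comparison matters because the evidence comes mostly from juvenile mice, laboratories disagree, and hamsters may differ. If she moves on to µ agonists, she should add field recordings with and without GABA-A blockade, since some show only disinhibition even with native polyamines intact.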